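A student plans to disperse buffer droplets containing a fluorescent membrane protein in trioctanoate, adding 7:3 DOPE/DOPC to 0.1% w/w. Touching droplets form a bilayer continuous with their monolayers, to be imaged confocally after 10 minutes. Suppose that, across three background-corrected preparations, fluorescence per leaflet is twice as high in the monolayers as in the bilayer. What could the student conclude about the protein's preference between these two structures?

Let's start with what an indifferent protein would do. Two monolayers zip together, the contact carries twice the signal, and the fluorescence per leaflet is equal everywhere. The student has already allowed for the two leaflets, so the twofold difference reflects depletion from the bilayer.

Could we be looking at a distribution that hasn't settled? At roughly 1 µm²/s or faster, a protein explores a patch of 10 µm radius within about a minute, so ten minutes should suffice. Protein simply frozen in place as the leaflets met would also give equal densities. Large aggregates could be pushed aside during adhesion, but we would expect visible spots or a bright rim.

Could the protein be following a particular lipid? DOPE and DOPC might sort somewhat between the two structures. However, they have identical chains, are both zwitterionic and mix well, so entropy should limit any shift from 7:3 to a modest one. The protein would need a very steep dependence on composition for that to produce a twofold effect. The much larger difference is that one structure has oil beneath it and the other has a second leaflet.

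We can reasonably conclude that the protein prefers the oil-backed monolayer, by about twofold per leaflet. Assuming free exchange, which photobleaching could confirm, that corresponds to kT ln 2, or about 0.7 kT (1.7 kJ/mol). This is a modest preference, measured for this oil and lipid mixture, and it does not tell us the protein's conformation in either place.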